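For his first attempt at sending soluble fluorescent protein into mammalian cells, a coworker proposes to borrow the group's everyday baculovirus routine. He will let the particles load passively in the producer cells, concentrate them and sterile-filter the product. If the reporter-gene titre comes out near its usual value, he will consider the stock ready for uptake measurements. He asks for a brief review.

The last preparation step should go. Filtering concentrated baculovirus sharply reduces delivery of passively loaded fluorescent protein while the gene titre barely falls, so his check would pass a poor stock. He should judge the preparation by protein reaching the cells as well as by titre, reading a cargo such as mCherry at 4–8 hours and an eGFP reporter at 24 hours. I recommend that he pass the clarified, dilute supernatant through 0.45 µm PVDF, work aseptically thereafter, and use the concentrated virus without filtering it again.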